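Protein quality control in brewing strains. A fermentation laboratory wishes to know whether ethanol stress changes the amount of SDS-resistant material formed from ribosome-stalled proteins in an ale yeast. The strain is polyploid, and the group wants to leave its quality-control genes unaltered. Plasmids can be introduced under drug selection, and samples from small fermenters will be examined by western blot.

Most workers would first remove the lysines from GFP and stall it at rare arginine codons. That permits CAT tailing, but the altered GFP accumulates poorly, so aggregates can go unseen in plain extracts. Use lysine-free HA-tagged Protein A ZZ, which tolerates the substitutions, running into a hammerhead ribozyme without a stop codon. The evidence is qualitative and may not transfer to ale strains. Check that stop-codon controls accumulate equally with and without lysines, then confirm a slow aggregate smear in gently cleared lysate from unstressed cells before testing ethanol.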